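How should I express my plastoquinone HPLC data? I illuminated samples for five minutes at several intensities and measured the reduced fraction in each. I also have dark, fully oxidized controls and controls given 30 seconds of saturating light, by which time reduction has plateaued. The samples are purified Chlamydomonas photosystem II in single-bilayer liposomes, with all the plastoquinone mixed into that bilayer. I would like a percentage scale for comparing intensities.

Scale between your controls as usual. With F as the reduced fraction of total plastoquinone, calculate 100 × (F − F_ox)/(F_red − F_ox), using the dark control for F_ox and the saturated control for F_red.

This scale becomes misleading in intact Chlamydomonas, where minutes of light can reduce more plastoquinone than a brief saturating reference does, probably through exchange with stored material. Your liposomes hold all their plastoquinone in the same membrane as the photosystem, with no separate store and no synthesis. Controls and treatments therefore address the same pool, and you can report its percentage reduction.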